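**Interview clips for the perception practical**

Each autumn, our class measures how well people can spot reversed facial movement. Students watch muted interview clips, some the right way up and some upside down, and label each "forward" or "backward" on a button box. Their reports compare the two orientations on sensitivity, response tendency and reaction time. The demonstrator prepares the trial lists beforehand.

Each button press grows out of an impression that the clip looks ordinary or strange, and both reversal and inversion supply strangeness. With orientations jumbled together, students may confuse the two sources and lose time readjusting, especially to inverted faces. Their reports could then describe effects of the trial list.

1. Prepare one all-upright list and one all-inverted list, with a rest between them. This matters most, because it removes the flipping thought to distort bias and timing.
2. Have half the class begin with each list, so that tiredness favors neither.
3. Fill both with the same interviews, half reversed, in random order. Matching keeps helpful blinks equally common.
4. Accept presses after each clip finishes, so looking time is equal.
5. Score each student's lists separately, using log times, d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, since percent correct hides bias. H and F are "forward" proportions for forward and reversed clips, and z is the inverse cumulative normal.

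The upright advantage in d′ should survive, while the other gaps should largely fade. The explanation is unproven, and a class can probe it by randomly giving half its members jumbled lists of equal length.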